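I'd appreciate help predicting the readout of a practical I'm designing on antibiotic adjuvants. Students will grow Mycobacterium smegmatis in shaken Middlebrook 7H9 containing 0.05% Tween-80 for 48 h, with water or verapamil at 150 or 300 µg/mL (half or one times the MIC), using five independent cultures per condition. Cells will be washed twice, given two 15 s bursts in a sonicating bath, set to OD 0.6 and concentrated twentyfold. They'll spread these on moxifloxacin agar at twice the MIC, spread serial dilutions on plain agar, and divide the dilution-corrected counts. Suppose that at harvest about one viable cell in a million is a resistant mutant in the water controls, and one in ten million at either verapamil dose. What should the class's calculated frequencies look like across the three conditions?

M. smegmatis clumps, and a clump gives one colony however many cells it holds, so unequal clumping could skew the frequencies. However, erasing a tenfold difference would require treated clumps to be roughly ten times larger than control clumps, which is unlikely with Tween-80 and sonication throughout. The washes also leave negligible verapamil, and dividing by viable counts corrects for any killing.

The class should therefore get about 10⁻⁶ for water and 10⁻⁷ at both verapamil doses. Assuming roughly 10⁸ CFU/mL at OD 0.6, plating 100 µL of concentrate gives around 200 and 20 resistant colonies respectively, or fewer if viability falls. Compare medians across the five cultures, since early mutations can produce occasional jackpots.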